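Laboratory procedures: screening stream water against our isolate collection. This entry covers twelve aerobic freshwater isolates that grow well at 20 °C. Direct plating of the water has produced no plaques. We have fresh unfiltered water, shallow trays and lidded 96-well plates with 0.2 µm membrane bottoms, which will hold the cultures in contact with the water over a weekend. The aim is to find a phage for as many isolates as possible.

1. Take off the underdrain so the membranes can meet the water.
2. Seed fast growers near 10^5 CFU/mL, and slow growers more densely, with 1 mM CaCl2. Use both broth and 0.5% agar, since agar benefits some phages.
3. **Seal all wells firmly with adhesive PCR film, sparing the membranes any pressure.** With only the lid, wells shrink despite standing on water, broth yields less, and agar may yield nothing. Do not add vents or substitute unvalidated breathable film. Phage entry requires no wicking, and sealed aerobes can still produce phages.
4. Set the plate on the sample, close the tray and wrap its joint with Parafilm to retain moisture.
5. Allow 68 hours at 20 °C and 100 rpm for amplification.
6. Inspect liquid levels, because negatives from shrunken wells are unreliable.
7. Loosen each agar well with 100 µL of phage buffer. Remove cells through a fresh, intact filter plate at 2,000 × g for 10 minutes, then assay for plaques.

Evidence across hosts is limited. If an isolate struggles under film, test its recovery from water spiked with a known phage, where one is available.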